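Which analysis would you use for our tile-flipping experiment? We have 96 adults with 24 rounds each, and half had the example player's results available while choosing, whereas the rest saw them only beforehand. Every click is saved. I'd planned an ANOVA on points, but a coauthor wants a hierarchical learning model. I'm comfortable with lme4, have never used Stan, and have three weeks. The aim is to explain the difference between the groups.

I'd use a trial-level mixed model in lme4, and classify each person's strategy before calling any gap forgetting. Hiding the results can lead a minority to reproduce the whole example, failures included, even after passing comprehension checks. In group averages, that looks like poor memory. An ANOVA on points only tells you whether the groups differ, and three weeks is tight for learning Stan and validating a learning model.

1. Start with points per round, using points ~ group * round + (1 + round | participant). Centre and scale round, code group as -0.5 and 0.5, and add a random intercept for board if people shared boards. If the ANOVA was preregistered, report it too.

2. Plot each person's omitted successes and repeated failures separately. Flag rounds that copy the whole example (unless every tile paid) or avoid it entirely (unless none did). Classify people who do either on at least half their eligible rounds, try other cutoffs, and compare prevalence between groups. Report the points gap with and without habitual copiers. If it largely disappears, that points to them, though only descriptively, since copying wasn't randomised.

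3. Code whether each click matches an example tile, explores a new tile or returns to the participant's own best find, if the task allows that. Define these before comparing groups, and fit each with glmer and a binomial family. Test whether copying depends on group, the example tile's reward and their interaction, with one row per example tile per round and a participant slope for reward.

4. Plot errors against example quality. Wholesale copying produces none after perfect examples, whereas forgetting successes still produces omissions. Also plot copying against click number, since a gap from the first click points more towards initial encoding or strategy. Clicks alone can't show whether copiers forgot the outcomes or chose to ignore them.

Allow a week for coding and plots, a week for models and a week for writing. If a model won't converge, try the bobyqa optimiser, then drop the random-effect correlations.

Your coauthor's model becomes worthwhile if two mechanisms, such as forgetting and giving the example less weight, predict similar patterns in these measures. It should allow for any copying subgroup. Ask them to name the parameter they expect to differ and show that it can be recovered from simulated data with your design. If it can, they could lead that analysis as a follow-up.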